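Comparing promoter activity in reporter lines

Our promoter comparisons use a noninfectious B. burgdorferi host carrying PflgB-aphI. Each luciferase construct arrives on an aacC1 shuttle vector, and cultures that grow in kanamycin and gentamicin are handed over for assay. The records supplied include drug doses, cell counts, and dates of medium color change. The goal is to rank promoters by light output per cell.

1. Check the recorded gentamicin dose before measuring light. PflgB-aphI can raise the inhibitory concentration roughly fourfold, to about 80 µg/mL. At the customary 40, plasmid-free cells can multiply, inflate the cell count, and make a strong promoter look weak.
2. Titrate the marked host itself in duplicate twofold dilutions, alongside unmarked and aacC1 controls. An unmarked strain alone would miss the protection, whose size is not established across backgrounds.
3. Score motility after at least four days and color several days afterward, to catch slow growth. The lowest dose leaving red medium and no motile cells is the inhibitory concentration.
4. Set gentamicin at 80 µg/mL or more, no lower than the host's endpoint and well under the aacC1 control's. True transformants generally tolerate several hundred µg/mL. Retain 200 µg/mL kanamycin.
5. Passage the reporter cultures in this medium beside an equally dense host culture. The host must fail to grow for survival to be informative.
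6. Confirm each construct by PCR before ranking promoters, because growth alone does not identify the DNA present.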